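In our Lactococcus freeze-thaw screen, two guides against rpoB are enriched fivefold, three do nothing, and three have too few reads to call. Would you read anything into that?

Not much yet, although it is worth a small follow-up. Partial rpoB knockdown slows growth, and slow-growing cells often survive stress better. Your pattern could reflect strong guides dropping out beforehand, intermediate ones protecting, and weak ones doing nothing. However, sick strains also have low starting counts, which can easily produce a spurious fivefold change.

I would check three things in the existing data:

- See whether both guides have decent starting counts, roughly 100 or more, and exceed the spread of non-targeting controls in every replicate. If not, treat them as noise.
- Compare the plasmid pool with the pre-freeze sample. Moderate depletion of those two, severe depletion of the three uncallable guides and none for the rest would support a dose effect. Don't dismiss the two if they pair with the template strand, since such guides repress mildly, which can be enough for a dosage-sensitive gene.
- Look at rpoA, rpoC and ribosomal genes, plotting any template-strand guides as a separate group against the controls. Similar enrichment suggests a general slow-growth effect, though that is less certain for freezing than for antibiotics. Remember that rpoB guides will probably also repress rpoC downstream.

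If it holds up, test both guides individually against a non-targeting control, counting CFU before and after freezing in three independent cultures. Match growth phase and medium pH at harvest, since both affect freezing survival. Include an unrelated knockdown with a similar growth rate, and only claim something specific to RNA polymerase if the rpoB strains survive better than that one.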